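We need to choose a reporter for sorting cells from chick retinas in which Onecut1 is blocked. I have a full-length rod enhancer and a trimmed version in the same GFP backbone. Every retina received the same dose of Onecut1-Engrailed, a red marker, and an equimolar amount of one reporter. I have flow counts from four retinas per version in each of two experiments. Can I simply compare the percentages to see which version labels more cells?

Yes, compare them directly. An unrelated reference enhancer is needed when you claim specific induction by a repressor fusion over the repressor alone, because the fusion can lift reporters broadly. Your retinas all received the same fusion dose, and you are asking which construct labels more cells under that one condition.

Calculate percent green among red cells for each retina. Fit log percentages with reporter version and experiment as factors, and report the ratio between versions with its confidence interval. If one consistently labels more cells, that answers your question.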